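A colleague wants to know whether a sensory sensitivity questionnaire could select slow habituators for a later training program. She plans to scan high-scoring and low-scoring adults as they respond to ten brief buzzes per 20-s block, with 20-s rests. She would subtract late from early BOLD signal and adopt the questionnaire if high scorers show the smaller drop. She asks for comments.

Brief stimuli leave BOLD undershoots, and in a linear model these accumulate, so weaker ones shrink the drop without any habituation. Her questionnaire might end up selecting for undershoot depth.

She should compare the groups at 4–6 s, 12–20 s and 26–30 s after block onset, with confidence intervals. If initial peaks and post-block dips agree, a plateau gap likely reflects habituation. If dips differ, she should first try subgroups matched on them. Should the gap persist with similar peaks, she can proceed. Should it shrink, she should postpone screening and test whether summed undershoots from isolated buzzes predict it.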